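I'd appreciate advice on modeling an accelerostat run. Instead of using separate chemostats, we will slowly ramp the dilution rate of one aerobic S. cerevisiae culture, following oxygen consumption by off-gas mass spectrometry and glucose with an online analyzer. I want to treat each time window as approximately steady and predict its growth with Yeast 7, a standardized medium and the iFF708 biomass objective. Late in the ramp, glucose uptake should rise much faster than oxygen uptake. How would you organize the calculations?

The usual procedure is to constrain both uptakes and absorb any leftover error into ATP maintenance, but that leaves an unrealistic route open. In your model configuration, a high-flux loop through mitochondrial aspartate transport inflates growth at high glucose-to-oxygen ratios, which is where your ramp is heading.

Before processing any windows, run `model.reactions.get_by_id("r_1117").bounds = (0, 0)`. Don't alter the aspartate-glutamate exchanger. For each window, calculate the specific glucose and oxygen uptake rates, constrain both, and maximize growth. Compare the result with growth from your biomass balance.

You may wonder why the model permits such a loop. The transport reaction, as written, seems to lack support in the literature, but the real mistake could be in another reaction of the loop, with the block simply breaking the circuit. Your choice doesn't depend on which is true, since closing the reaction improves correlation with measured growth either way.

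Keep r_1117 shut from the first window to the last, and run the whole ramp that way before revisiting maintenance.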